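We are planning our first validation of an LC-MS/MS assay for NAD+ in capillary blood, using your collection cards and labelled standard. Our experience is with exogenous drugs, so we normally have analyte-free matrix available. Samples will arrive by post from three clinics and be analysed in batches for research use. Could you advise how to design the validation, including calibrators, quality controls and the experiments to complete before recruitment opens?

Use surrogate matrix calibrators and real blood QCs, following the endogenous analyte section of ICH M10. Start with seven or eight levels in 4% BSA, spotted and extracted like samples, spanning roughly 2 to 200 µM to cover typical blood values of 10 to 50 µM plus supplementation. Add labelled standard with the extraction solvent, after checking it for unlabelled NAD+.

Demonstrate parallelism by comparing that curve with standard additions in at least six donors. If it fails, calibrate by standard addition in pooled blood. Spike onto dried spots or into extraction solvent, because fresh blood rapidly degrades added NAD+.

Prepare QCs at endogenous and two spiked levels, with low and LLOQ QCs in surrogate matrix. Run five replicates per level on three days, aiming for bias and CV within 15%, or 20% at the LLOQ. Assess matrix effects, recovery and carryover too.

Before recruitment, test haematocrit, spot volume, drying time and capillary versus venous agreement. Haematocrit matters particularly because most blood NAD+ is in red cells. Start stability work first, using unspiked blood and covering your longest postal delay, heat, humidity and frozen storage, since the internal standard cannot correct losses before extraction.

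Validate extract storage separately over your longest batching delay, accepting 85 to 115% of initial values in several donors, including some with low NAD+. NAD+ falls on cards but can rise in water eluates even at −20 °C, probably through surviving enzymes. Prefer guanidinium-coated cards, and analyse water eluates immediately or add two volumes of acetonitrile before freezing.

Finally, post trial cards with desiccant from each clinic, and freeze a large batch of pooled spots to track drift throughout the study.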